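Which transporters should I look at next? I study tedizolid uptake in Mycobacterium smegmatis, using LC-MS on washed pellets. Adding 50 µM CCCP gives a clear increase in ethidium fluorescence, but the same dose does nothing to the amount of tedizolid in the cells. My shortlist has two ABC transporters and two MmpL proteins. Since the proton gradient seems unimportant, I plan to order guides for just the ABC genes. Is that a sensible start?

Each of your readings reflects a balance between entry and removal for one compound. CCCP can shift that balance for ethidium without detectably shifting it for a drug, even when genetics implicates a pump from a proton-driven family. The evidence for this is narrow and the cause unsettled. Repeat with matched cell density and timing, but order guides for all four genes.

Induce CRISPR interference for 18–24 hours, including a non-targeting guide and same-family transporters outside your shortlist. Fix half of each culture in 4% paraformaldehyde for an hour to stop transport. Give both halves 20 µM tedizolid for four hours, then wash twice in the cold.

Calculate accumulation as pellet signal / (initial medium signal × optical density), normalizing both signals to an internal standard. Divide depleted by undepleted values within each half, across biological replicates. An increase confined to live cells suggests efflux, while an increase in both suggests leakiness. This holds only if fixation abolishes ethidium's CCCP response while preserving a known wall defect.

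Finally, restore guide-resistant active or inactive transporter at similar levels. Only the active version should lower tedizolid if pumping matters.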